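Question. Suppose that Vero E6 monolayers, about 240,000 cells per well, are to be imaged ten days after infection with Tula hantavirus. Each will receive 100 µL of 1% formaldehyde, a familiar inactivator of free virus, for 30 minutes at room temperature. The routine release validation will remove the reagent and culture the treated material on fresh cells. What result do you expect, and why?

Model answer. A reagent's reputation against free virus can mislead, because organisms may be better protected in their usual surroundings. Thus infected monolayers remain infectious after 30 minutes in unheated 1% SDS, although it acts strongly on free virus and is harsher than 0.5% NP-40, which leaves none detectable.

That mistake requires a gap between the material behind the evidence and the material being treated. Here there is none, since 1% formaldehyde for 30 minutes leaves no detectable virus in infected Vero E6 monolayers themselves, at this load and volume. I expect no outgrowth. Fix as planned, and complete the routine validation and biosafety approval.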